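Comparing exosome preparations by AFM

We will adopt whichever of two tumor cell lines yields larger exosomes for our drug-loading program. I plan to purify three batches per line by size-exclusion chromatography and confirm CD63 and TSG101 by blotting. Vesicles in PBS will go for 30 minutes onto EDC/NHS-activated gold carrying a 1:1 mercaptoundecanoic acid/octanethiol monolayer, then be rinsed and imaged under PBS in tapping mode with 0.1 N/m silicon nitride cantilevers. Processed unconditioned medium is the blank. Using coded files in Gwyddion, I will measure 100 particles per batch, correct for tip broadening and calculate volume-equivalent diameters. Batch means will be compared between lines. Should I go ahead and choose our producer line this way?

The choice of producer depends on whether a vesicle's size on gold reflects its size in suspension. Imaging under PBS avoids drying collapse, coded files limit selection bias, and tip correction addresses exaggerated widths. The processed medium blank should reveal serum particles that survive chromatography. CD63 and TSG101 support the presence of exosomes, although they say nothing about how those vesicles behave on a surface.

That behavior matters here because the monolayer is strongly adhesive. Activated carboxyl groups anchor surface proteins at many points, while octanethiol adds hydrophobic character, so vesicles are likely to spread during the 30 minutes. Calculating a volume-equivalent diameter corrects for this only if volume is conserved. A bilayer can stretch by just a few percent, however, so an initially spherical vesicle must lose internal fluid to flatten appreciably. Membrane area is the better conserved quantity. As a rough geometric estimate, a 100 nm vesicle flattened to a cap whose height is one quarter of its width would have a volume-equivalent diameter of about 80 nm. Tapping can compress it further, even with a soft cantilever.

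Equal shrinkage in both lines would leave the ranking intact, but that cannot be assumed. Differences in cholesterol, protein content and accessible amines could change both stiffness and adhesion. The line making softer or stickier vesicles could then appear smaller in all three batches, with clean blanks and convincing blots. A large true difference would probably survive, whereas a difference of roughly 10 to 20 percent could be erased or reversed.

I would make two changes before choosing. First, use each particle's height and corrected footprint to calculate its membrane area, including the underside, and compare the diameters of spheres with that area. Second, confirm the ranking on the same batches by cryo-electron microscopy, which avoids the adhesive monolayer, and follow that result if they disagree. I am confident that flattening can bias these volumes, though only moderately concerned that it would reverse the ranking.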